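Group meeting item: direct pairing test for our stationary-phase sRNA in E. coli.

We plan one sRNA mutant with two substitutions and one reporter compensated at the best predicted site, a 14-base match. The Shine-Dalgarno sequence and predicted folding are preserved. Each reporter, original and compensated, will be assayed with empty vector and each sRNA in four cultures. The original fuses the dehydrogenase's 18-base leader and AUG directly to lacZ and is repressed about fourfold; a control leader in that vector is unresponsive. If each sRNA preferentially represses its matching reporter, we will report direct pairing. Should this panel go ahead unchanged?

The first concern is that a second pairing site could sustain repression after the predicted one is disrupted, hiding a real interaction. That can happen with long leaders or fusions carrying native coding sequence. Here, however, the reporter contains only 18 leader bases and the AUG, and the match occupies 14 of those positions. There is little room for an independent site, and the unresponsive control leader argues against an effect through lacZ or the shared vector.

The compensating changes could also alter translation, since they lie close to the ribosome binding site. Preserving the Shine-Dalgarno sequence and predicted folding reduces that risk, and comparing each reporter with its own empty-vector value accounts for a moderate shift in basal activity.

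Next, the substitutions might destabilize the sRNA or impair Hfq binding. Loss of repression alone would then be ambiguous, but the full panel addresses this, because an inactive mutant would not repress the compensated reporter. An indirect mechanism is likewise a poor explanation for reciprocal preference, since an intermediate regulator would have no reason to follow complementary changes in both RNAs.

Finally, two mismatches might leave enough of a 14-base duplex for some repression to persist. That is possible, but the criterion is preference for the matching reporter, which does not require complete loss. Fourfold repression with four cultures per combination should give reasonable room to detect it, and a mutation that proved too mild would yield an inconclusive result without falsely indicating pairing.

None of these concerns is likely to undermine the test, so the panel should go ahead unchanged. If each sRNA preferentially represses its matching reporter, direct pairing at that site will be a well-supported conclusion.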